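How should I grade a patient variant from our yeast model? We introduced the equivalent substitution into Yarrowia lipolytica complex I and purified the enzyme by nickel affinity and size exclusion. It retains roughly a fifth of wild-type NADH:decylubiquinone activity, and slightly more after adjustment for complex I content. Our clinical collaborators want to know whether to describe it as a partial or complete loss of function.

Remeasure before grading it. Yarrowia's alternative NADH dehydrogenase, NDH2, can co-purify in variable amounts and could supply that entire fifth. Use 200 µM deamino-NADH, which complex I oxidizes but NDH2 essentially does not, and assay variant and wild type with and without 1 µM piericidin A. If the variant's rate matches inhibited wild type and piericidin does not lower it, report no detectable quinone reductase activity. Call the loss partial only if the rate clearly exceeds that baseline. Until then, skip the content adjustment, because it magnifies background into apparent function.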